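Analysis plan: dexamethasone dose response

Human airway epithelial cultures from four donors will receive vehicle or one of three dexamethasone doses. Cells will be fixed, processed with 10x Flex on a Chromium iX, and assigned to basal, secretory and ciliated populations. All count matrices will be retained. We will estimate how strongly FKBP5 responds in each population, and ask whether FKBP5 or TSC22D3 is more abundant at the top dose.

Default Flex sums can conceal a single probe supplying nearly all of a gene's counts. This occurs in pancreatic organoid cultures, and we will check for it in ours. We will pool raw counts per probe by sample and population, then compare probe totals and normalized dose-versus-vehicle fold changes. Where those changes agree, the sums will stand. Disagreement beyond replicate scatter, or probes too sparse to judge, will trigger qPCR. Because even balanced probes cannot guarantee equal detection between genes, the FKBP5 versus TSC22D3 comparison will be confirmed by digital PCR regardless.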